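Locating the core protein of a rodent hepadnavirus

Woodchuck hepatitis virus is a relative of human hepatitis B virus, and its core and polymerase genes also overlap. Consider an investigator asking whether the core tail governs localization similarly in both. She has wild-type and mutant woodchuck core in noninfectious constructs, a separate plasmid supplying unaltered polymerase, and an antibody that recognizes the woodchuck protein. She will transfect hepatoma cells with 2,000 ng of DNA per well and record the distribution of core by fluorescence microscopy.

The natural choice is to supply abundant polymerase so that no cell lacks it. With human hepatitis B core, however, this tends to retain the protein in the cytoplasm and weaken nuclear phenotypes. Recruitment into packaging complexes is a possible but untested cause. The working limit given here derives from one human-virus polymerase construct in Huh7 cells and is not established for the woodchuck protein, which makes the second step essential.

First, begin with a polymerase-to-core mass ratio under 1:5. At ratio r and total mass T, the polymerase share is T × r/(1 + r), giving an upper bound here of 333 ng. A suitable opening mixture is 250 ng with 1,750 ng of core plasmid, applied to every construct.

Second, identify a mutant that accumulates in nuclei when transfected alone. Hold it at 1,750 ng and add 0, 60, 125 or 250 ng of polymerase plasmid, filling to 2,000 ng with empty vector. If nuclear accumulation drops along the series, adopt one of the lower doses.

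Third, characterize wild type at several doses and times. Human wild-type core can be substantially nuclear during the first two days or at low expression, so a cytoplasmic baseline should not be presumed for its relative. Make all comparisons at one dose and time with the same antibody, and establish comparable expression by Western blotting.

Fourth, examine each mutant alone, with low-dose polymerase and, where available, with a core-deficient helper. Percentages may vary among these conditions, but a credible phenotype keeps its direction.

Fifth, conceal sample identities and sort about 500 core-positive cells from each into mainly nuclear, mainly cytoplasmic and mixed classes. Perform the experiment three times independently.

Finally, seek confirmation by blotting cell fractions, bearing in mind that microscopy may be more sensitive. Reserve the description "cytoplasmic" for mutants that remain so when polymerase is omitted.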